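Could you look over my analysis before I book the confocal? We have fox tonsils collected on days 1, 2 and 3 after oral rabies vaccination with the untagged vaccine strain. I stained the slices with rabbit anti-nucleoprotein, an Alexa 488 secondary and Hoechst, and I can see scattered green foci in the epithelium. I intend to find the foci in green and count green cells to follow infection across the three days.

Count the green cells as you propose. Green counts miss later infection when the signal comes from virus-encoded GFP, which can be undetectable in nucleoprotein-positive tonsil cells from day 2. Your strain is untagged, and your green signal is the nucleoprotein stain itself.

Tile systematically chosen slices, then take stacks through the foci with consistent settings. Use unvaccinated and secondary-only samples to fix the cutoff, and include each nucleated cell whose cytoplasm exceeds it. Divide by the full volume inspected, with or without foci, and plot each animal's density against day.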